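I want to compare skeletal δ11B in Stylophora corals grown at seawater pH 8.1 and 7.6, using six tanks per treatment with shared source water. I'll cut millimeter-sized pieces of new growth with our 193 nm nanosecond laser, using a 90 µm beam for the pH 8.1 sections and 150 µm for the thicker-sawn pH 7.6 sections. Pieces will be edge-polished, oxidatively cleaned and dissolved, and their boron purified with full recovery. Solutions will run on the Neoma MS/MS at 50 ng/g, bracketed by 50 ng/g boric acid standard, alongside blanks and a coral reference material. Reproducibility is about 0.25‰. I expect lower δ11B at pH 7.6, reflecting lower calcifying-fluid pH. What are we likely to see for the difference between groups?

The measured difference will combine the biological response with any analytical bias between groups, so the unequal beam sizes matter first. In direct laser ablation analysis, spot size can change fractionation and plasma loading because the aerosol is what gets measured. Here the laser only cuts, and the remaining solid is analyzed. Heat from a nanosecond pulse penetrates on the order of a micrometer or less. Even a 10 µm altered rim would be only about 4% of a millimeter-wide piece, and the edges are polished away. Beam size should therefore leave no meaningful offset.

Bracketing with boric acid requires samples to behave like the standard. Purification removes the calcium matrix, full recovery prevents column fractionation, and both solutions run at 50 ng/g. Blanks and the coral reference check the remainder, while shared source water gives both treatments the same starting boron composition.

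The expected difference then follows from borate speciation. Assuming seawater δ11B of 39.6‰, a fractionation factor of 1.0272 and pKB near 8.6, borate is about 18.6‰ at pH 8.1 and 14.5‰ at pH 7.6. Corals, however, raise their calcifying-fluid pH and partly defend it against acidification. An internal pH of 8.5 gives about 24.1‰, and plausible declines of 0.15 to 0.20 units give about 21.8‰ to 21.1‰. Stronger or weaker regulation, with declines of 0.10 to 0.25 units, would widen the range of differences to roughly 1.5–3.7‰.

With tanks as replicates and an illustrative between-tank standard deviation of 0.7‰, including the 0.25‰ analytical scatter, six tanks per treatment give a standard error on the difference of about 0.4‰.

The work can proceed as planned, with the pH 7.6 corals expected to be lower by about 2–3‰, a readily resolved difference consistent with lower calcifying-fluid pH.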